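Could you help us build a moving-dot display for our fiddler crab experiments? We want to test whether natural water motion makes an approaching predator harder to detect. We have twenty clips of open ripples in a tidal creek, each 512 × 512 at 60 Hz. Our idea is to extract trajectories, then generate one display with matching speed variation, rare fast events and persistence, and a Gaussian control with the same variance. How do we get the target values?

Your displays will differ in their rare fast events, and those are exactly what a tracker can manufacture. On water, default Kanade-Lucas-Tomasi tracking can make long false jumps, apparently by locking onto a similar ripple. Variance and kurtosis rise while temporal correlation falls, so you could end up testing the crabs on tracking errors.

1. Get the matching right first. In `vision.PointTracker`, change `BlockSize` from `[31 31]` to `[129 129]` and `NumPyramidLevels` from 3 to 1. A smaller patch may seem more faithful to a deforming surface, but a broad one combines evidence from many ripples, and a single level confines the search. Allow extra computing time.

2. Set `MaxBidirectionalError` to 8. Trying to clean the data with a 0.25-pixel cutoff can remove most of it.

3. Pick minimum-eigenvalue features at many interval midpoints and follow them 32 frames into the past and future. This catches more short-lived features.

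4. Validate before fitting, because the recipe comes from qualitative experience with a few movies and its benefit is unquantified. Run a short creek segment at widths of 31, 65 and 129. View the tracks on the video, inspect lone velocity spikes and log the surviving fraction. Narrow the window only if false jumps stay as rare, and restore a level only if tracks fall behind real motion.

5. Form v(t) = x(t+1) − x(t), then subtract the clip's all-trajectory mean to obtain u. Centring tracks individually would build spurious long-lag reversals into your display.

6. For each axis, calculate variance as mean(u²), kurtosis as mean(u⁴)/mean(u²)², and autocorrelation as mean[u(t)u(t+k)]/mean(u²). Match all three in the natural display, and match variance and autocorrelation in the control.

These targets describe image motion with the finest detail averaged out. Complete tracks tend to underrepresent variance and kurtosis, and overlapping windows share information, so estimate uncertainty across clips.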